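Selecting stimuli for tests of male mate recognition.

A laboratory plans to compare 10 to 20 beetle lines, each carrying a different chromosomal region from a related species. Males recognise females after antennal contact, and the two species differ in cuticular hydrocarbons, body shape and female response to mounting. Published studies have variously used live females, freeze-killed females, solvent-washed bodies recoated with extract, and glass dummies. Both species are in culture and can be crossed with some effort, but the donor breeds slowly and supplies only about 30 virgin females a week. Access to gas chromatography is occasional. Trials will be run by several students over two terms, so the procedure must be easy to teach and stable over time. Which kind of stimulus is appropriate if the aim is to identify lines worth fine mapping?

I would use freeze-killed females. They retain their natural hydrocarbons and shape, cannot reject the male, and can be stockpiled.

Freeze virgins of a standard mature age individually in glass vials, ideally at -80°C. Thaw for 15 minutes and use once. Offer each male both species in random order, scoring copulation attempts after antennal contact, blind to line. Compare targets within lines, since vigour varies. Twenty males per line requires 7 to 14 weeks of donor production, plus extra for parental controls in every block.

First confirm that parental males discriminate between thawed females, and pilot a few lines. If they almost never mount donors, try F1 females as the second target, since one region may shift preference without overcoming rejection. F1s may not suit your beetles, so check that they carry donor hydrocarbons and attract donor males readily but recipient males only sometimes. Use your GC time to check storage stability too. If supply is tight, validate reusing bodies a few times.

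Retest promising lines with live females before mapping. Save recoated bodies or dummies for isolating the chemical cue, since consistent dosing is harder to teach.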